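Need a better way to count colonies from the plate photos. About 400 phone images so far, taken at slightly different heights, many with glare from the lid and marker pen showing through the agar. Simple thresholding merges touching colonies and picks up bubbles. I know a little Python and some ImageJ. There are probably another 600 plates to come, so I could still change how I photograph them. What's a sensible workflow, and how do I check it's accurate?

Fix the photography first, since consistent images will help more than any algorithm.

1. Mount the phone at a fixed height, lock focus and exposure, and photograph lid off over matte black with diffuse side lighting. Label plates on the rim, and shield the setup from room lights.
2. Crop each image to the agar and rescale using the dish diameter, which corrects for your varying heights.
3. Try Cellpose in Python on ten typical plates, since it usually separates touching objects well. If it picks up bubbles or ink, correct the masks and fine-tune on 10 to 20 images.
4. If you prefer Fiji, train ilastik to distinguish colony, agar, bubble, ink and glare, then threshold its output and run Watershed and Analyze Particles. This works well for round, lightly touching colonies.
5. Batch process, saving an outlined overlay of every plate to skim for mistakes.

To check accuracy, hand count 30 to 40 plates not used for training, covering both photo setups and all densities and treatments. Have someone recount ten. Plot percentage error against manual count, aiming for within 5 to 10% at 30 to 300 colonies, with no trend by density or treatment. Check overlays too, because misses and false hits can cancel.

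Where glare hides colonies, rephotograph any surviving plates or flag those counts as unreliable.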